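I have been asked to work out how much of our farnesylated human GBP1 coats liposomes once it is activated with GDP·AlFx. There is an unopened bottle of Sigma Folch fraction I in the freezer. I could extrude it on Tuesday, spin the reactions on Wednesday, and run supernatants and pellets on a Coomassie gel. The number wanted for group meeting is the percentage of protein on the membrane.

A pellet band comes from anything large enough to sediment, and activated GBP1 builds polymers that sediment with no membrane at all. Beside Folch liposomes it mostly makes these free polymers, whereas it coats Avanti porcine brain polar lipid (BPL). My percentage could therefore be high with hardly anything bound. I'll order BPL, and since labs report different results on this preference, I'll look at both stocks myself.

I need three reactions in magnesium-containing buffer, with BPL, with Folch and without lipid. I'll use 10 µM protein and 0.5 mg/ml liposomes extruded to 100 nm. Each gets 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature, then a tenfold dilution for negative-stain electron microscopy. Coats will be fringes about 30 nm thick that trace the vesicles. Polymers will be discs about 60 nm wide, sometimes stacked.

If neither lipid is coated, polymers in the lipid-free tube send me to fresh lipids, and their absence sends me to check farnesylation and activation. If our Folch is coated, I'll keep it. If only BPL is, the job gets done on BPL.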